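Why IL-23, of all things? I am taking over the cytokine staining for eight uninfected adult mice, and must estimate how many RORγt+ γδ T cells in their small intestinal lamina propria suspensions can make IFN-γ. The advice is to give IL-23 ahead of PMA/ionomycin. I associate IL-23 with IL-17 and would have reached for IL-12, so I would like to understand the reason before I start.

The straight answer is that the reason for IL-23's advantage is unsettled. What happens is clear, though. These cells give negligible IFN-γ with PMA/ionomycin or anti-CD3 alone, and they produce it when IL-23 precedes PMA/ionomycin. At 40 ng/ml, IL-23 uncovers more producers than IL-12 at 20 ng/ml, chiefly cells that also make IL-17. The response requires Tbet.

Perhaps the cells acquire Tbet while retaining their type 3 program, IL-23 receptor included. IL-23 could instead work through neighboring cells, or IL-12 could be held back by its dose, the brief exposure or the absence of IL-18.

I don't need to choose among these, because the recipe works in mixed suspensions like mine under any of them. Since IL-23 boosts IL-17A and IL-17F too, I'll describe my numbers as capacity under this stimulus.

All eight preparations will get 3 hours in 40 ng/ml IL-23, followed by 3.5 hours with added PMA (50 ng/ml), ionomycin (750 ng/ml) and monensin (GolgiStop, 1 μl/ml). Then I'll count IFN-γ+ cells with and without IL-17A.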